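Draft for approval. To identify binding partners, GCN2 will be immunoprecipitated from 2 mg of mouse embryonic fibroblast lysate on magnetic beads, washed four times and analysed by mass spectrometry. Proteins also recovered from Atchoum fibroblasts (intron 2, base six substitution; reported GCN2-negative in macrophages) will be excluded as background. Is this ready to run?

Comments. The exclusion rule equates a minor lesion with absence. Incomplete shutdown is common, and a sensitive system magnifies it. Even uninduced genes for importing and activating benzoate can make a plasmid unclonable, probably by leaking enough to exhaust a scarce cofactor.

Here the beads would concentrate any leftover GCN2, and true partners could be struck off. Atchoum fibroblasts do retain the protein, UV-treated or not, so revise as follows.

1. Blot wild-type, Atchoum and validated exon 12 deletion fibroblasts on one membrane.
2. Confirm that the GCN2 band is missing from the deletion, and expect it in Atchoum.
3. Build the background list from the deletion cells.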